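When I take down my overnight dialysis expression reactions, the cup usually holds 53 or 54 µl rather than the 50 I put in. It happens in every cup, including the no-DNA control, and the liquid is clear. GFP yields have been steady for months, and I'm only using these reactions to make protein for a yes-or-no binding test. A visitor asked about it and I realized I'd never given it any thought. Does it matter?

No, it doesn't matter for what you're doing. A gain of 3 or 4 µl is only 6 to 8%, which is ordinary for an overnight dialysis reaction.

The likely explanation is osmosis. The cup holds proteins, ribosomes, tRNA and any crowding polymer that can't cross the membrane, so water moves in from the feeding solution. A feed level above the liquid in the cup can add a little more. Seeing the same gain without DNA shows that it has nothing to do with the protein you're expressing, and the clear liquid and steady GFP yields say the system is working well.

Your protein is slightly more dilute than it would be in 50 µl, but the gain costs you none of it, and such a small difference is very unlikely to change a yes-or-no binding result. The salts and other small molecules are largely set by the feed anyway. Your no-DNA control is diluted equally, so it remains a well-matched negative for the binding test.

I'd only give it more thought in these situations:

- If you start reporting total yield, multiply the measured concentration by the volume you actually recover.
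- If the gain suddenly becomes much larger, check the feed recipe and liquid level, since either can drive extra water into the cup.
- If one cup behaves differently and its yield drops, suspect a damaged membrane and replace the cup.

Keep your protocol as it is, and add a line saying that 53 to 54 µl is the normal recovery so the next person doesn't wonder.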